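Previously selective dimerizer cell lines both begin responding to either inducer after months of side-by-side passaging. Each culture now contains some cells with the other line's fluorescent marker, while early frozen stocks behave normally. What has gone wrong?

The two lines have almost certainly cross-contaminated each other. Each flask now holds both populations, so it responds to either inducer even though the individual cells remain selective. The misplaced markers and normal early stocks both fit, and a small carryover through a shared pipette or medium bottle can grow substantially over months.

To confirm it, treat each culture with vehicle and each inducer separately, then measure the response by flow cytometry or imaging, gated on marker. The unexpected response should sit entirely in cells carrying the other line's marker. If you find cells with both markers, exclude doublets first, then use construct-specific PCR on sorted cells to check for fusion or vector transfer. STR profiling won't distinguish lines made from the same parent.

Discard the mixed cultures and their open media, and restart from the early stocks after checking marker purity and mycoplasma. If a later culture is irreplaceable, sort single cells and validate the clones against both inducers, because a bulk sort can leave enough contaminants to grow back.

From now on, give each line its own bottles, have only one in the hood at a time, and return to the bank every two months or so. Testing intermediate freezes will date the mixing and show which experiments need repeating.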